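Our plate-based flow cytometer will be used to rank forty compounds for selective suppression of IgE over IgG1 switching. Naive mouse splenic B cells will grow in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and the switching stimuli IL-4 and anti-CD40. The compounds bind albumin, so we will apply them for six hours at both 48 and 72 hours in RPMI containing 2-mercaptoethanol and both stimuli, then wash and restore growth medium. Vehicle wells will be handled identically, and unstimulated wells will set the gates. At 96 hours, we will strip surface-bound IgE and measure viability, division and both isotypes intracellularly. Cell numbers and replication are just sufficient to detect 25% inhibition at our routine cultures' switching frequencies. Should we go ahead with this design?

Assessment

The treatment medium, as described, contains no serum. That keeps albumin from soaking up the compounds, but it also moves the cells from 15% serum to none for twelve hours in total. At 48 and 72 hours, these B cells are rapidly cycling blasts, and six hours is a large part of a cell cycle. IL-4 and anti-CD40 provide survival signals, and 2-mercaptoethanol supports cystine uptake, but none replaces serum lipids, transferrin or growth factors. Switching depends on successive divisions, with IgE generally requiring more than IgG1. Slower cycling or extra death could therefore shrink the already small IgE population disproportionately.

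Identically handled vehicle wells make the comparison fair, but they cannot restore the missing events. If an ordinary well yielded 400 IgE-positive cells, counting error would be 5%, whereas at 100 it would be 10%. Those numbers are only illustrative, but the design is just sufficient at routine switching frequencies, so even a moderate decline could hide 25% inhibition and scramble the ranking. Cells lost during washes would add to the problem. Measuring viability and division would reveal the damage only after the screen had been spent.

Could IgE captured on CD23 create false positives? Surface stripping followed by intracellular staining deals with that. A merely cytostatic compound could also look IgE-selective, but the division measurement allows comparison among cells that have divided equally often. Neither gives me a reason to change the design.

I would hold the forty-compound run for one vehicle-only pilot, comparing the exact two-pulse, serum-free schedule with routine cultures and using the planned 96-hour readouts. I am fairly confident that serum withdrawal is a real risk to sensitivity, though I cannot predict its size. Use the pilot's IgE and IgG1 counts and well-to-well variation to recalculate power. If 25% inhibition remains detectable, proceed, and otherwise establish the lowest serum level during the pulses that preserves switching before committing the compounds, accepting some albumin binding as the cost.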